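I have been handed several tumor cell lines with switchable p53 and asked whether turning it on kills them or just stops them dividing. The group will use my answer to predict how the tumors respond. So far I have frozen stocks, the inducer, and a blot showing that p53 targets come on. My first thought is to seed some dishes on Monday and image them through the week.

What would I learn if nothing died? I would know only that p53 doesn't kill these cells on plastic. Cells that just arrest there can also undergo apoptosis in a matrix or a tumor, so I could hand back a misleading "arrest only."

My main measurement therefore belongs in 3D. I'll embed each line in three parts cold Matrigel to two parts medium, set it at 37°C, feed it, and allow 48 hours for colonies. Then I'll give inducer or vehicle for 72 hours. Matching dishes get the same treatment, as do cells without the switch.

I might lose dead cells by dissolving the gel, so I'll stain in place with calcein AM and ethidium homodimer and count dead / (live + dead) at several depths. I'll call it apoptosis only if cleaved caspase-3 rises too and death isn't limited to big colony cores. Separate EdU wells will cover arrest.

I shouldn't assume the formats will differ, since support comes from one mouse model and other labs' experience varies. My paired cultures will check that.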